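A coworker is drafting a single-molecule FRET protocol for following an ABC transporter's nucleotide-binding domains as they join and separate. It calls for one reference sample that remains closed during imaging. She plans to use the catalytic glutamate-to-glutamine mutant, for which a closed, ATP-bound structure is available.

She should measure closed occupancy and dwell time for the mutant, vanadate-treated wild type and untrapped wild type before choosing. A structure cannot show how long closure lasts. The mutation prolongs it in some transporters but not always, and vanadate leaves some mostly open. Her recordings should keep ligands present, run several times longer than an untrapped closure, and be corrected for bleaching. The protocol should name a reference only if it is mostly closed, clearly outlasts untrapped wild type, and holds for her imaging period.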